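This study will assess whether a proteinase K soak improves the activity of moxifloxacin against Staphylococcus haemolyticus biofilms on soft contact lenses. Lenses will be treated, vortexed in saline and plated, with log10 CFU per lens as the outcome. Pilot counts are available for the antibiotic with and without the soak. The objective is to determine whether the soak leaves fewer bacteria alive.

Treatments should be compared at matched dispersion, alongside enzyme-only and vehicle controls. The protease may split clusters that withstand vortexing, yielding more colonies per survivor and obscuring killing. An increase with enzyme alone will be taken to suggest this, but plated suspensions will be examined microscopically regardless. If aggregation differs, washed aliquots from all arms will be mildly sonicated until counts plateau and particle sizes agree, using settings first validated as harmless to dispersed cells. Until then, equal or higher counts with the soak will be reported as inconclusive about killing.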